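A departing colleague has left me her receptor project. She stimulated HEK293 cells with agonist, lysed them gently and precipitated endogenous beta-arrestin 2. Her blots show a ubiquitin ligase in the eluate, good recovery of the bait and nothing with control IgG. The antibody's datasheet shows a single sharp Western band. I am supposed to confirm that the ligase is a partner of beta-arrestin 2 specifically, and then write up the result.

What else could be on those beads? Beta-arrestin 1 is a close paralog, and the datasheet only describes denatured protein. If the antibody catches folded beta-arrestin 1, its partners will look like partners of my bait. Repeating her experiment unchanged would reproduce that mistake, clean IgG lane included.

I will start by comparing the antibody's target region across the arrestins and ordering a selective detection antibody for each plausible cross-reactor. Then I will probe input, IgG and IP for the ligase and both beta-arrestins. They run close together, so I will use duplicate membranes. An empty input lane will not excuse me from looking for beta-arrestin 1, since precipitation can concentrate it into view.

Finding it there would still be ambiguous, because it might be in an oligomer with the bait. The experiment that decides things is therefore an identical pulldown from beta-arrestin 2 knockout cells, with the same stimulation, antibody amount and washes. A knockdown would be quicker, but leftover bait could explain any surviving signal. I also need to compare beta-arrestin 1 between the two inputs. If the knockout makes more of it, I could overestimate the cross-capture in normal cells.

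Should the ligase and beta-arrestin 1 both be missing from the knockout IP while present in its input, I can write that ligase recovery depends on beta-arrestin 2. Should both stay above IgG, the antibody cross-reacts, and I will report the isoform as unresolved without dismissing my bait. I would then switch to an antibody validated by knockout IP, or pull down each tagged arrestin separately at matched expression. Precipitating the ligase and blotting for each arrestin would add another check.

I have no good evidence on how often antibodies behave this way, which is why I must test ours. Whatever happens, I cannot claim direct binding or calculate each arrestin's share of her original band.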